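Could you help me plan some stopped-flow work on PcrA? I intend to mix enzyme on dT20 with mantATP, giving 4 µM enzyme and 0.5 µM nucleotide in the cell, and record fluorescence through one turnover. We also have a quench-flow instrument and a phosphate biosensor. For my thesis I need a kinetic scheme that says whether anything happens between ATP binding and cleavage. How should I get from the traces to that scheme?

Most people would fit exponentials and draw one step per phase. Here that could lose a step. On single-stranded DNA, PcrA gives a fast rise and then a slow one with deac-aminoATP, while the slow rise isn't apparent with mantATP, though the evidence for that contrast is limited. Departing mantADP might dim the signal enough to cancel a rise, or the labels might sense different changes. I would work in this order.

1. Confirm that your preparation hydrolyzes mantATP.

2. Find out how much product stays bound. Mix PcrA-dT20 with several concentrations of mantADP in large excess and fit kobs = kon[mantADP] + koff. Check koff by chasing with unlabeled ADP, then calculate Kd = koff/kon. The bound fraction is about [E]/([E] + Kd), where [E] is your 4 µM after mixing. There is no established minimum, although about two-thirds works for RecD2.

3. If much product would leave, use deac-aminoATP, whose diphosphate binds PcrA more tightly. A working mixture is 8 µM enzyme, 10 µM dT20 and 2 µM analog. Try it whenever mant shows no slow phase, since even good retention cannot make a label sense a step.

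4. Vary the enzyme concentration and check that the slow rate stays constant. If you see a slow phase with mant, also confirm it with single-isomer 3′-mant-2′-deoxyATP.

5. Measure the same analog's cleavage by quench-flow and its phosphate release with your biosensor. Agreement with the fluorescence rate won't give you the order, because fast cleavage takes on the rate of a slow step before it.

6. Repeat with ATPγS carrying the identical label, verifying that hydrolysis is negligible during the recording.

Report each rate as belonging to its analog. PcrA's slow rise could still be cleavage itself, so draw a separate step ahead of cleavage only if the rise survives step 6. Otherwise, leave it unassigned.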